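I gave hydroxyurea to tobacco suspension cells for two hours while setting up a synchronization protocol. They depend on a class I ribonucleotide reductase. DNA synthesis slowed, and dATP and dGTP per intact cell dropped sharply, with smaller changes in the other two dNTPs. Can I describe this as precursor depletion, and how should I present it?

Data like yours arise when dNTP production drops while replication forks keep drawing on the pools. You would expect accumulation if the drug slowed replication while sparing the reductase, and low readings might then reflect death or normalization. Hydroxyurea inhibits your class I enzyme, however, so the straightforward interpretation stands.

Report each dNTP per intact cell, divide by its untreated value, and describe the decreases as depletion consistent with reductase inhibition. Individual pools behave differently from lab to lab, so verify all four in your next run.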